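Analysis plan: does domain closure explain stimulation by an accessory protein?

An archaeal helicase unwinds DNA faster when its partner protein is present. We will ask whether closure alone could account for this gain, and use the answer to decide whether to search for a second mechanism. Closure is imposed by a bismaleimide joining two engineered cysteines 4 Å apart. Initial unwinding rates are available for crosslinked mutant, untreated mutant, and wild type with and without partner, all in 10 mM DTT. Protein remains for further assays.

The comparison requires an unlocked denominator, which the existing data may lack. We will presume the untreated mutant is at least partly closed by a spontaneous disulfide, since 10 mM DTT may not keep such close cysteines reduced. Given additive activities and equivalent locks, a locked fraction f caps measured activation at 1/f. This could send us after a second mechanism that does not exist.

We will therefore first assay untreated mutant, crosslinked mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. The DTT-resistant crosslinked sample will control for general inhibition. The working condition will be the lowest concentration and shortest incubation giving a low plateau in the untreated-to-crosslinked ratio. It may exceed 50 mM, but that expectation rests on one enzyme. Reduction will be verified by mass spectrometry after acid quenching and denaturing alkylation.

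Activation by closure will be the crosslinked rate divided by the reduced mutant's rate, with DTT maintained throughout. Partner stimulation will be remeasured in that buffer before the two gains are compared. If the assay cannot tolerate it, a single-cysteine variant will supply the denominator.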